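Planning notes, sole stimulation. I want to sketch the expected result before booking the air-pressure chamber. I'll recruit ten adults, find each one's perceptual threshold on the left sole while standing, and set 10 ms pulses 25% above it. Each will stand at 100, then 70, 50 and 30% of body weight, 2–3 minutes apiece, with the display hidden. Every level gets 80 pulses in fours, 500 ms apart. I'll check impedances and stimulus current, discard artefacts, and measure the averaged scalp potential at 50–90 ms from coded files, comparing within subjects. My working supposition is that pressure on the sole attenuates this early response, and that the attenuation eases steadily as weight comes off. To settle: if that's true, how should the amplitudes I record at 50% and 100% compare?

Halving the supported weight roughly halves the load on the sole. If that load attenuates the early response, the same pulse should meet less attenuation at 50% and produce a bigger potential.

The order is fixed, so 50% always comes later than 100%. Could habituation cancel the increase? Early somatosensory responses are fairly stable over ten minutes or so of mild stimulation, and only 160 pulses precede the 50% block. Most of the decrement from repetition happens within each group of four and recovers between groups, so every level shares it. Any slow decline would trim the difference slightly, and is unlikely to reverse it. The impedance and current checks cover changes in electrode contact as the foot unloads.

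The supposition gives a direction but no size, and individual averages of 80 pulses will be noisy, so I'll sketch the mean within-subject trend rising from 100% through 70% and 50% to 30%. The amplitude at 50–90 ms should be larger at 50% of body weight than at 100%.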